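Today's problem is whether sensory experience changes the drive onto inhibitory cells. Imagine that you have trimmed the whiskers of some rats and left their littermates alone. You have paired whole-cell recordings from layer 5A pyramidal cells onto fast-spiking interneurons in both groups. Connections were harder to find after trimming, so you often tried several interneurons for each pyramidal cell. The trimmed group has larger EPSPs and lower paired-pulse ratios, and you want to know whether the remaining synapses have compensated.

Ask what the pyramidal cell was doing while you searched. It was being dialysed. At this synapse, that alone appears to raise release probability, even without a chelator. Within about half an hour, EPSPs almost double, failures dwindle and the paired-pulse ratio drops. A longer search could produce your entire compensation.

So label every sweep with the time since pyramidal break-in, and compare groups at matched times. Does the difference hold in the first ten minutes, and again after thirty? If you lack early sweeps, collect more with the interneuron patched first, because early values probably reflect the intact synapse best.

Then follow untreated pairs from both groups for fifty minutes, and locate any growth. You might suspect postsynaptic polyamine loss, but analogy is unsafe when even the same connection in layer 2/3 stays steady. Keep one interneuron for at least forty-five minutes and swap the pyramidal cell. Separately, swap only the interneuron. The swap that restarts growth tells you whose clock matters. Expect the pyramidal cell, but verify it, because the evidence is still modest.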